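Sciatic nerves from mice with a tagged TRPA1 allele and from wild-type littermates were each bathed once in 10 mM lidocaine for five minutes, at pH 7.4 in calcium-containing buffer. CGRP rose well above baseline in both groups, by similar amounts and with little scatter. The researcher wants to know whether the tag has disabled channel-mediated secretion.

Measured CGRP equals resting release plus channel-dependent release plus any release by other routes. That last term matters at 30 mM lidocaine, where it draws partly on internal calcium and, with wild-type output falling, makes knockouts look normal.

These nerves received 10 mM, where the term is negligible. Stimulated minus resting CGRP therefore measures channel-dependent secretion, and disabling TRPA1 would remove over 90% of it.

Subtract the baselines and run the ordinary Mann–Whitney comparison. The strong, similar responses show that the tag has not disabled secretion, although a small impairment remains possible.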